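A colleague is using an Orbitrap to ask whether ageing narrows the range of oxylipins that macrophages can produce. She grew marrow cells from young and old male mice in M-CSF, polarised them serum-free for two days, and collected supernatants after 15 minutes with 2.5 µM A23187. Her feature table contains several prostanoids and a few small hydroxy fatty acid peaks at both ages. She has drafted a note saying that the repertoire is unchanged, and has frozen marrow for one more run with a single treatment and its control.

An oxylipin profile shows only what the stimulus persuaded the cells to make. Polarised mouse marrow macrophages may respond modestly to brief ionophore treatment, so two sparse profiles cannot establish equal repertoires. High mass accuracy will not recover products that barely formed.

She should spend the remaining marrow on sterile-filtered Staphylococcus aureus-conditioned medium, which generally draws out considerably more cyclooxygenase and 5-, 12- and 15-lipoxygenase products. Using one ready-made lot, she should apply it at 1% v/v in PBS with 1 mM calcium chloride for 3 hours at 37 °C, giving controls 1% uninoculated broth. Supernatants then go into two volumes of ice-cold methanol with deuterated standards, and stay at −20 °C for over 2 hours before centrifugation, acidification and C18 cleanup.

A blank containing stimulus without cells will identify features contributed by the reagent. Because this advantage has not appeared in every laboratory, she should inspect viability and each class's protein-normalised ratio of stimulated to control signal before comparing ages. Poor survival or ratios near one call for adjusting dose and time.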